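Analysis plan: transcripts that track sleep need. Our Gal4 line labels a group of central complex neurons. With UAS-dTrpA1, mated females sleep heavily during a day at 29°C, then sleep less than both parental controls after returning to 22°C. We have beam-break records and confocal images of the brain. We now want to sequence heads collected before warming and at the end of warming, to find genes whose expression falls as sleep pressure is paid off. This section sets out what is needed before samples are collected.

Sequencing will wait until we know which cells cause the later sleep loss. Many brain drivers also label the ventral nerve cord, which could produce that loss while brain neurons induce the sleep. We would then be attributing transcript changes to a discharge that may never have happened.

We will run driver > dTrpA1 females with and without tsh-Gal80, which represses Gal4 in the cord, alongside matching driver-only and effector-only controls. Lighting stays unchanged through baseline, 24 hours at 29°C and a full recovery day. GFP imaging at identical settings must show cord signal gone and target cells retained.

Separately for activation and recovery, effect = (experimental sleep − its baseline) − (control sleep − its baseline). We will test directly whether Gal80 changes each effect.

If comparable induction remains but the loss disappears, we will abandon the sleep-pressure interpretation. If both disappear, neither belongs to the target alone. If both remain, we will sequence Gal80 flies, treating homeostasis as unproven. Evidence for this dissociation is thin, so these crosses must decide it for our line.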